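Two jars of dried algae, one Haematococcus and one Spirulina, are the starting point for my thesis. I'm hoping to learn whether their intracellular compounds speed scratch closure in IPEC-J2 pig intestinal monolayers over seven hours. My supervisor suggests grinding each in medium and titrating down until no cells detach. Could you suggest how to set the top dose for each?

Titrate each powder both washed and unwashed. On IPEC-J2 cells within eight hours, washing before grinding makes Spirulina tolerable at about ten to a thousand times the dose, although some toxicity remains. It does little or nothing for Haematococcus, so grinding alone could skew your comparison.

Prepare 10% w/v suspensions in isotonic medium. Spin half of each gently through two washes, refill to the initial volume and grind all portions alike. Expose cells for seven hours to tenfold dilutions spanning 1% to 0.0001% starting powder, with wash-liquid and medium-only wells. Where washing improves tolerance, check that it still does so at equal blank-subtracted protein.

"What actually causes the damage, and would knowing change the plan?"

Probably something that rinses away, perhaps salts from the growth medium or soluble compounds from the algae, but neither is proven. The plan is the same either way, because you measure tolerance and activity directly. Wash where the gain holds and the extract promotes closure, skip it where the limits agree, and report both limits. Set each top dose at half the relevant limit.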